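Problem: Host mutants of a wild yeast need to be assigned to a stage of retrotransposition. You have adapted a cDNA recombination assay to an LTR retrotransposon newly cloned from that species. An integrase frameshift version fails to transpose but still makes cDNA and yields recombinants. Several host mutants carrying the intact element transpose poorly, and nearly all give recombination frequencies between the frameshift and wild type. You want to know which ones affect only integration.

The telling detail is that nearly all the mutants outperform a control meant to represent complete integration failure. A frameshift removes the integrase protein along with its activity. If the protein promotes recombination by itself, host mutants retain an advantage that can mask earlier defects. This happens with Tf1 in fission yeast, where the frameshift baseline is about a third too low. That estimate rests on a few alleles of one element, so establish your own.

1. Build several integrase active-site substitutions. Keep those that abolish integration while preserving protein levels.

2. Confirm by DNA blot that they make normal amounts of cDNA. Elements differ, and some, including Ty1 and Ty3, need integrase for cDNA production.

3. Assay the substitutions, wild type, the frameshift and the host mutants with the same reporter. Count recombinants per viable cell from liquid cultures, since patches can conceal severalfold reductions.

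4. Divide all frequencies by the wild-type frequency. Use the substitutions' mean as the baseline B. If B clearly exceeds the frameshift value, your original standard was too lenient.

5. Place a cutoff slightly below B, guided by variation among alleles and replicates. For each host mutant's value R, calculate R/B as a rough fraction of the expected signal.

6. Where R misses the cutoff, investigate expression, reverse transcription, nuclear import and recombination itself. Integration may also be affected, particularly if transposition falls much further than recombination.

7. Measure Gag and integrase in every candidate, including those that pass, and set aside any reduced twofold or more. Check mature cDNA too, remembering that its presence does not demonstrate nuclear entry.

8. Move the frameshift element into the remaining mutants. If integrase protein explains their extra recombination, they should fall to the level of that element in the normal host.

Describe the survivors as candidates for a late step, because none of these checks proves direct involvement in integration.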